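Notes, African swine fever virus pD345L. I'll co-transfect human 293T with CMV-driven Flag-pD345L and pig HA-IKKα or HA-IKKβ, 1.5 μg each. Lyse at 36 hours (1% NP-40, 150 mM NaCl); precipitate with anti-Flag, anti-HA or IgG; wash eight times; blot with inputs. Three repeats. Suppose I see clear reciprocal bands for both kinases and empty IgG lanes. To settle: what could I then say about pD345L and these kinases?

Reciprocal precipitation shows that each protein brings down the other, while empty IgG lanes argue against sticking to beads or antibody in general. IgG does not test whether anti-Flag itself captures a kinase, but explaining both directions that way would require two separate cross-reactions. Single-transfection controls would close this small gap.

A more substantial concern is that two tagged, strongly expressed proteins in human cells might associate when their native counterparts would not. High concentrations can favour weak binding, and surviving eight washes does not establish physiological affinity. However, the kinases are the pig proteins, the tags are short and have no expected affinity for each other, and IKK machinery is well conserved between these species. There is no particular reason to expect the host line or tags to create the association. Overexpression limits how far the result extends to infection, but does not undermine the observation in these cells.

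Bridging is also plausible. A 1% NP-40 lysis preserves many complexes, and 293T cells contain their own IKKα, IKKβ and NEMO, with which the pig kinases can probably assemble. pD345L could therefore contact just one subunit, or another partner, and still recover both kinases. This would matter for a claim of direct binding to each, but not for a claim of association.

The supposed result would support the statement that pD345L associates with both porcine IKKα and IKKβ when co-expressed in 293T cells, as shown by reciprocal co-immunoprecipitation. It would make the IKK complex a reasonable candidate target, without establishing direct contact, kinase inhibition or association during infection. Those further claims would need, respectively, binding between purified proteins, an activity assay, and co-precipitation at native levels from infected pig macrophages.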